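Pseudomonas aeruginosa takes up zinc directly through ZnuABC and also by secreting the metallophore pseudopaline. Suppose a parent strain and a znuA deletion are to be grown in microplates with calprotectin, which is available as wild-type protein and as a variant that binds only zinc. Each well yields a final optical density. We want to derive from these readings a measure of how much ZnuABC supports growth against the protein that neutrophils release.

Each density reflects the zinc that cells obtain by all routes, along with any other metal shortage. Write the parent's zinc supply as roughly D + M, for direct and metallophore uptake. The mutant has only M, so it falls behind when M cannot meet demand.

The gap between strains therefore depends on M, which can depend on other metals. Wild-type calprotectin withholds manganese and ferrous iron, whereas the zinc-only variant leaves them available. If they hinder the metallophore, M shrinks and a gap can open where native protein produces none. Correcting for the variant's halved zinc capacity cannot undo this, so the measurement requires wild-type protein.

Hold background metals fixed and span doses from no inhibition to strong inhibition. Cancel baseline growth differences by taking R = (blanked OD with protein)/(blanked OD without). Then scale to the parent's response:

Defect = 1 − R(mutant)/R(parent).

Such interference is inferred from limited work on Staphylococcus aureus and may not extend to pseudopaline. To check, treat the variant as a separate environment, titrate manganese and iron individually at fixed zinc and protein, and look for a widening defect.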